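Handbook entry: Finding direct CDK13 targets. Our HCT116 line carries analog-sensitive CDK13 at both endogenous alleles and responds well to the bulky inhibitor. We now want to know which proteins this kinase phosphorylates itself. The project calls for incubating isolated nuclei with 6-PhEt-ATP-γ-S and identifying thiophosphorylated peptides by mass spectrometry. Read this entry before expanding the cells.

1. Express additional tagged, analog-sensitive CDK13 in the knock-in. A line that responds to inhibitor can still label too weakly for mapping.
2. Confirm increased expression by immunoblot and cyclin K binding by immunoprecipitation, because unpartnered kinase contributes little.
3. Blot alkylated reactions for thiophosphate ester, with and without extra kinase, beside negative controls. Evidence for the benefit is narrow, so check it here. Omit overexpression if endogenous labeling is strong, specific and recovers known substrates.
4. Check candidates in inhibitor-treated cells at endogenous expression, because excess kinase can label nonphysiological targets.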